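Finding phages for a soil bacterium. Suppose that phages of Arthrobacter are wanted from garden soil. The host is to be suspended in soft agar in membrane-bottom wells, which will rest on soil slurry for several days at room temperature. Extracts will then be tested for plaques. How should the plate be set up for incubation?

The usual first choice is the plate's own loose lid, but this risks false negatives. In overnight lambda enrichment on E. coli at 37 °C, soft agar yields phage under adhesive PCR film and none under a lid.

Sealed, shaken plates also work with diverse hosts, including aerobes, although film's advantage needs checking for Arthrobacter, especially without shaking. Incubate a half-sealed plate over a known Arthrobacter phage, and compare how far host wells exceed host-free wells, which measure diffusion. Unless the lid performs at least as well, seal the wells and repeat lidded negatives under film.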